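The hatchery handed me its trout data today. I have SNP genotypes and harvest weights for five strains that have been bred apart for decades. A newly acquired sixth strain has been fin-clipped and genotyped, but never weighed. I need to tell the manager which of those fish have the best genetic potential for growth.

Ordinarily I'd fit strain as fixed, but that discards information about growth alleles and would probably worsen my ranking inside strain six. Fixed principal components aren't safe either, since their unshrunk slopes sometimes extrapolate badly.

I'll begin with intercept-only GBLUP, using one relationship matrix for all six strains, and sort by predicted breeding value.

Reports disagree, so I'll check all three specifications by dropping each weighed strain in turn and correlating its predictions with its weights. Randomly splitting fish would conceal the penalty. Only consistent gains will change my default.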